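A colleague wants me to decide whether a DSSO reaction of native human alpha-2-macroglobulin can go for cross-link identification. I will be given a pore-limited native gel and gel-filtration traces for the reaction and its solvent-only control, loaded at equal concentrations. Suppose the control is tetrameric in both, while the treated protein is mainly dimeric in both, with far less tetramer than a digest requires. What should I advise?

Gel dimers alone would not worry me, since DSSO-treated native alpha-2-macroglobulin can split on the gel and still leave a column as a recoverable tetramer. In this case, however, the column would show the loss too. The intact control tells me that the starting protein and running conditions are sound, so the treated sample really has come apart. There would be too little tetramer to collect, and the usual verdict stands. I will advise rejecting the batch and trying less DSSO on a fresh aliquot.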